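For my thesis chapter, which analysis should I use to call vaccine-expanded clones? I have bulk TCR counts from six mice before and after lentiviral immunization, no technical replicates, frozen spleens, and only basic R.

Use a one-sided Fisher's exact test on each clone, comparing after with before within each mouse, and add a fold-change threshold. It is easy to defend and needs only fisher.test and p.adjust in base R. Most clones are private to one animal, so running edgeR or DESeq2 across all six mice is a poor fit.

Define clones by V gene, J gene and CDR3 nucleotide sequence, keep productive ones, and use UMI counts if you have them, because raw reads exaggerate significance. Merge each mouse's two tables with all = TRUE and replace missing counts with zero, or you'll lose clones undetected at baseline, which are often the interesting ones. Keep clones with at least ten counts across the pair, then test each clone's count against all remaining counts, using the unfiltered totals. Call it expanded at a Benjamini-Hochberg adjusted p below 0.01 and at least a fivefold frequency increase, adding a pseudocount of one for the fold change only.

Without replicates, the test misses library noise and normal fluctuation, so state that limitation. As a rough check, swap the time points and rerun it. You should get far fewer calls in reverse, and if you don't, check for unequal input and tighten the cutoffs. Show that your conclusions hold at threefold and tenfold too. Report the number and summed frequency of expanded clones per mouse, with a log-scale scatterplot of before against after, treating your sample size as six.

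Expansion alone doesn't establish insert specificity, even alongside a strong insert ELISpot. An empty lentiviral vector can expand clones and may reduce diversity as much as the vaccine, possibly through responses to particle proteins and producer-cell residues. If you can sequence matched empty-vector mice, compare the groups at equal depth. V/J usage and the summed frequency of clones above 1% may separate them better than diversity.

This is also where the spleens help. If they were frozen as viable cells, stimulate overnight with insert peptides alongside an unstimulated control, sort activated T cells, and match their TCRs to your calls. If they were snap-frozen, bulk sequencing can only confirm that the clones are present, so call them "expanded after immunization." With neither sorted cells nor empty-vector controls, state that your data do not separate responses to the insert from responses to the vector preparation.

If your committee wants an explicit noise model, NoisET is an option, but it needs Python and replicate libraries, which you could make from leftover RNA.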